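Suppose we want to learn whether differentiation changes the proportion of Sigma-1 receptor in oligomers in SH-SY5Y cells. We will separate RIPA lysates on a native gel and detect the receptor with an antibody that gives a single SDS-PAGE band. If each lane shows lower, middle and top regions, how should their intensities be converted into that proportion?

Start with what the imager records. Each region's intensity is the sum of receptor signal and any non-specific signal at that height. A denaturing blot separates the sample in a different state, so its single band cannot show that the second term is zero on a native blot.

Let P be protomer signal and R be all true oligomer signal. The quantity we want is

f = R/(R + P).

Now let the top region contain background B. Counting everything above the protomer gives

f′ = (R + B)/(R + P + B).

Writing the background's share of the lane as b = B/(R + P + B), this becomes

f′ = f + b(1 − f).

Background in the top region therefore pushes the estimate upward. Such background occurs in heavily loaded RIPA lysate of another human cell line. Its presence in SH-SY5Y is an open question, so we measure it. In a receptor knockout, R and P are zero and only B remains, which leads to the procedure.

1. Treat wild-type and knockout cells, in each differentiation state, with vehicle or 2 µM BD-1047 for three hours. This antagonist shifts receptor toward oligomers.
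2. Run the unheated lysates on one native gel at the intended load, and take an unsaturated exposure.
3. Confirm that the lower signal P and middle signal O disappear in the knockout, and then examine the top signal T.
4. If T is unchanged in the knockout, T = B, and f = O/(O + P).
5. If T disappears, B = 0, and f = (O + T)/(O + T + P).
6. If T only weakens, it contains both terms. Reduce the load or switch antibody, and compare again.

Without a knockout, provisionally take the lower region that loses signal with BD-1047 as P and the middle region that gains it as O, and use O/(O + P). Calculate f within each lane, and compare differentiated with undifferentiated cultures.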